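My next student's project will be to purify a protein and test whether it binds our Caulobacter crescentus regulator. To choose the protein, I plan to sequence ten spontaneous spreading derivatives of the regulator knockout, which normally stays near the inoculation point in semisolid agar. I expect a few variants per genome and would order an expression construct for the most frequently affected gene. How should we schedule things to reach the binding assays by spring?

Schedule target validation before the order, or your student could spend months on a protein unrelated to the regulator. Semisolid agar also selects for better spreading in normal cells. In Listeria monocytogenes EGD-e, fliM recurs in rsbX-deletion escapers but also in selected wild type, whereas the probable suppressors occupy assorted SigB-pathway genes. Caulobacter needs its own check.

First, run several independent wild-type colonies alongside the knockout and harvest their edges identically. Sequence those isolates, your derivatives and both parental strains.

Second, compare the affected genes across backgrounds and pool the derivatives' variants, large deletions included, by pathway. Favor a pathway whose alteration would offset the knockout. Keep genes also hit in wild type as lower-ranked candidates.

Third, reconstruct the leading candidate and any shared mutation, alone and together, in the original knockout, and put the shared mutation into wild type. Read the plates before the unmodified knockout produces flares.

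Suppression need not involve direct contact, which is what your student will test. Order constructs for the genes whose rebuilt alleles restore spreading.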